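A competitive antibody assay is meant to measure how much intact antigen a vaccine retains, with weaker signal indicating more. The preservative thimerosal also weakens the signal, possibly by damaging assay proteins, and so could flatter a deteriorating vaccine.

An enzyme test for mannan, an algal sugar polymer, can err the opposite way. It can report nothing in concentrated medium that contains mannan, perhaps because neighbouring polymers block the enzymes. Both readings depend on what surrounds the target.

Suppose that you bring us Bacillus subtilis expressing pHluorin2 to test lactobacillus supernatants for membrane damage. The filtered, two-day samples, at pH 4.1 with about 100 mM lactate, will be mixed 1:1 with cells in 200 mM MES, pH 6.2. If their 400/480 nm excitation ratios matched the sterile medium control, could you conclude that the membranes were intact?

That inference assumes that the detector still works amid everything else you have added. In place of preservative or polymers, you have acid and lactate. In Listeria, such samples can dim pHluorin2 and obliterate both peaks despite this buffer, by an unknown mechanism. Ratios can then mislead either way. We would suspect the same in Bacillus, so a normal value would be inconclusive.

To settle it, compare full excitation scans with raw and neutralized supernatant. A working sensor should show two peaks, whether intact or permeabilized. Run your samples after adjusting them to pH 6.2 with NaOH, and ask us for a third excitation at 440 nm. Report no detectable damage only when the ratio is normal and the 440 reading sits below the mean of the 400 and 480 readings.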